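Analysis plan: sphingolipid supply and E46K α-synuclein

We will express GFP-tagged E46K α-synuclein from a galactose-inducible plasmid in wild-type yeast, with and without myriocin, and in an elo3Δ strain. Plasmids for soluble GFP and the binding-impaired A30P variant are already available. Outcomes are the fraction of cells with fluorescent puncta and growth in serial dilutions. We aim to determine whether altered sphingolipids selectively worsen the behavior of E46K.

Puncta and poor growth can arise because cells with disturbed sphingolipid synthesis mishandle abundant membrane-targeted proteins in general. Even anchored GFP can become punctate about as often as α-synuclein, and can impair growth. Soluble GFP and A30P barely load membrane trafficking, so comparisons with them overstate specificity.

Our primary comparator will therefore be GFP carrying the final nine Ras2 residues at its extreme C terminus.

1. All four constructs will share a vector and promoter. We will verify that the comparator reaches the plasma membrane, is harmless in untreated wild type, and roughly matches E46K in abundance.
2. Every construct will undergo every condition, with myriocin titrated from below 1 µM so that soluble GFP cells still grow well.
3. We will score puncta at about six hours and growth at about three days, analyzing them separately.
4. For each construct, we will calculate R = perturbed growth / unperturbed growth.

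Similar responses in E46K and anchored GFP will be reported as a general handling defect. If E46K has a lower R, only that additional loss will count as potentially specific.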